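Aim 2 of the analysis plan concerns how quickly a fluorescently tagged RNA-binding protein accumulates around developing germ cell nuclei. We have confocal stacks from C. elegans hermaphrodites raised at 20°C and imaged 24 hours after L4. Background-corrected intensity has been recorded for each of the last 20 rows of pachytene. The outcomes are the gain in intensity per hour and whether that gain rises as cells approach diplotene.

Build the time axis with a separate speed for each region. Summing rows ÷ local rate, we will use 0.79 rows per hour from 20 to 12 rows before pachytene ends and 0.57 thereafter, giving about 31 hours in total. Assigning one hour per row would give 20, inflate the slopes, and make steady accumulation appear to accelerate simply because nuclei slow down. These speeds are approximate, and extrapolated for the final rows, so we will check each region by photoconverting a Dendra2-H2B band and measuring its displacement about 10 hours later.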